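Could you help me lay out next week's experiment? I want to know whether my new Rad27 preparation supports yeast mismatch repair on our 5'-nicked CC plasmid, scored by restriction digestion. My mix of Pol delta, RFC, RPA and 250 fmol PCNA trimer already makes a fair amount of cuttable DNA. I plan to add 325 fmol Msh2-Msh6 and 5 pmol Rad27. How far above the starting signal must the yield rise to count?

It need not rise above it at all. Your starting signal is probably Pol delta strand displacement, recognizable by one slow, flap-bearing fragment. Your Msh2-Msh6 to PCNA ratio is 325/250, or 1.3, which should nearly abolish it through PCNA interaction, independently of mispair binding.

Run the mix alone, with Msh2-Msh6, with Rad27, and with both. Expect yield to collapse with Msh2-Msh6 and recover, at normal fragment sizes, with both. Judge Rad27 against the Msh2-Msh6 lane, without subtracting the starting signal. Rad27 alone can also give normal sizes, so confirm that complete reactions fail with mispair-binding-defective Msh2-Msh6.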